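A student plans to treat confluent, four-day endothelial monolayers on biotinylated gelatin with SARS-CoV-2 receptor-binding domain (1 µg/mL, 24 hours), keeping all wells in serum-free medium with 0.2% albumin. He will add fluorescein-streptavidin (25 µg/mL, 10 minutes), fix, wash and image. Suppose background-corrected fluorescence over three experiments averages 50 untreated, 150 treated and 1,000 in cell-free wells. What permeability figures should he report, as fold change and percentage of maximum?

From the cells' point of view, four days of growth allow junctions and matrix attachments to form, after which serum disappears for 24 hours. Serum withdrawal can stress endothelium and cause some apoptosis, although albumin offers some support. If it seriously damaged the barrier here, untreated wells would admit substantial tracer. Their signal is only a twentieth of that from bare gelatin, so the monolayers remain largely intact through the incubation and handling.

Treated cells also spend that day with the receptor-binding domain. If some died and detached, the exposed gelatin would bind streptavidin just as it does beneath opened junctions. Explaining the whole increase this way would require roughly a tenth of the surface to become bare, assuming signal scales with area. An isolated binding domain at roughly 30 to 40 nM is not expected to be strongly cytotoxic, and neighbouring cells tend to spread over occasional losses. Denudation on that scale would also be evident in the images already being collected, as cell-sized patches instead of fluorescence along cell borders. Junctional opening is the likelier explanation.

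During the final ten minutes, the living monolayer meets the tracer, which binds tightly wherever biotin is accessible. That leaves little time for cellular uptake to contribute, and the pattern is established before fixation and washing. The cells are therefore measured in essentially the state of interest.

He should report a threefold increase in permeability signal, from 150 divided by 50. Relative to the cell-free maximum, untreated monolayers are at 5% and treated monolayers at 15%, a rise of 10 percentage points. If he also wants the induced change as a share of the available range, it is (150 − 50)/(1,000 − 50), or about 10.5%, and should be labelled separately. These figures describe relative tracer access to the matrix, not absolute permeability coefficients.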